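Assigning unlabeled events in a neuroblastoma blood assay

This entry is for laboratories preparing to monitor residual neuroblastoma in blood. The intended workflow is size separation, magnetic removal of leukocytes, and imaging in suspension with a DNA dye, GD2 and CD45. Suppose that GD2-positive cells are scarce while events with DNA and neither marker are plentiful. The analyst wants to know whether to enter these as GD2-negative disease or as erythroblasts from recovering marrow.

Cause to consider first: Both readings assume that the events are whole cells, but DNA dyes also stain bare nuclei. In healthy and melanoma blood sorted on a chip at 3.8 µm and depleted with CD45/CD16/CD66b beads, bare nuclei are the leading nucleated background class. They make up about half, far more than erythroblasts do. The breakdown is not established for neuroblastoma, so treat them as a candidate without applying that fraction as a correction.

Action: The essential change is to count bare nuclei as a separate concanavalin A-positive, lineage-negative class before interpreting anything else.

1. Put healthy blood through your own workflow with your normal handling. Examine brightfield and DNA images of about 100 marker-negative events.
2. Look for nuclei without surrounding cytoplasm. Expect many if your enrichment behaves like the chip described above. If you find many, confirm that concanavalin A selects them.
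3. For patient samples, concentrate the product 50-fold to about 100 µL.
4. Stain with DRAQ5 and concanavalin A, together with antibodies to your tumor markers, CD45/CD16, glycophorin A and CD41. Proceed directly to imaging flow cytometry.
5. Gate on events that have DRAQ5 and lack tumor markers.
6. Assign events with concanavalin A and none of the three lineage stains to the bare nucleus class.
7. Assign CD45/CD16-positive events to leukocytes and glycophorin A-positive events to erythroblasts. Assign events with continuous CD41 and appropriate morphology to megakaryocytes, treating punctate CD41 as attached platelets. Require each class to lack the other three class stains.
8. Calculate each class's share of the gate for every sample.

Reporting: Keep bare nuclei out of both the disease count and the erythroblast count. Enter only the glycophorin A class as erythroblasts, and list intact cells that fit no class as unidentified until an independent tumor marker or genetic test identifies them.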